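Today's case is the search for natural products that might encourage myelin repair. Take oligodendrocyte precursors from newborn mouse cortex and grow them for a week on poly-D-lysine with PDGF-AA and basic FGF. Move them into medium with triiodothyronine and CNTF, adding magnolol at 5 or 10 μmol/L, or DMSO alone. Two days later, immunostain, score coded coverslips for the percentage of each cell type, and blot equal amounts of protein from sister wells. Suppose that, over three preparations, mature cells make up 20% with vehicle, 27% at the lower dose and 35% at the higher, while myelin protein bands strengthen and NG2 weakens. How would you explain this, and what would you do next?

Both of your readouts measure composition, since a blot loaded by equal protein shifts with the cell mixture just as a percentage does. It is therefore worth working out whether losing precursors, or slowing their division, could give this result without any extra maturation.

Take 100 cells in your vehicle well, 20 of them mature. For those same 20 to make up 27%, the total must fall to 74, and for 35% it must fall to 57. At the higher dose, you would have to lose over half of the 80 other cells while sparing every mature one. That would be conspicuous thinning of the coverslip, and magnolol toxicity in culture generally sets in at several tens of micromolar, although low-protein medium can narrow that margin.

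Slower division has a similar hurdle. Your vehicle cultures would need to expand about 1.75-fold in two days while the treated ones stopped completely. Precursors can manage that in PDGF and FGF, but you have removed those mitogens and added triiodothyronine, which promotes cell-cycle exit. If residual growth is roughly 20–30%, even complete arrest would lift the mature fraction only to about 24–26%. That could matter at the lower dose, but falls well short at the higher. Meanwhile, two days is enough for myelin proteins to appear, and a 20% baseline leaves plenty of room for an increase.

The likeliest explanation is that magnolol promotes or accelerates differentiation in a dose-dependent way. I would count mature cells and total nuclei per area on your existing coverslips, expecting a real rise in mature numbers, and include EdU and a death marker in a longer time course to distinguish earlier maturation from a greater final yield. Then test whether the cells make sheaths in neuronal co-culture or demyelinated cerebellar slices, before moving to a lysolecithin or cuprizone model of repair.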